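An electron-rich aromatic ring can enter a flask carrying bromine and leave carrying chlorine. The hydrochloric acid was there only to remove a protecting group, but it probably also releases the bromine and generates a chlorinating mixture. The impurity looks enough like the product to slip past proton NMR.

Crystallographers face something similar when they tether a peptide to the protein 14-3-3 and use a kinase to add the phosphate needed for binding. The tether can bind instead, backwards, probably because it gets phosphorylated too. In both cases, a step appears to reach beyond its target and leave a passable imitation.

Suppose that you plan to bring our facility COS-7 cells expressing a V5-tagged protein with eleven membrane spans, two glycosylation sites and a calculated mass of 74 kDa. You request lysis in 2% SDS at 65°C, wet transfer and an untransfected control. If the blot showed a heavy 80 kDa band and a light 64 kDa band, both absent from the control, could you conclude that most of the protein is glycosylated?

Your protein would also be identified only after a treatment capable of changing it, so some of its forms could be made at our bench. Hot SDS takes the place of the acid or kinase, and the membrane spans that of the ring or tether. The change here is aggregation, which can gather most of such a protein into one clean band about a quarter above the monomer. Since glycosylated monomers can run below their calculated mass, your light band might be the authentic one. The conclusion would be unsupported, and the control cannot help, because it has none of your protein to aggregate.

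Please send enough cells for two preparations. For the second, we pellet membranes at 100,000 g, extract overnight at 4°C in 1% dodecyl maltoside with protease inhibitors, and clarify. The extract then stands overnight in reducing SDS buffer at room temperature. We run the two side by side, and flag upper bands that swell while lower ones shrink in the heated sample as probable aggregates. Wait for that comparison before assigning bands or ordering glycosidase digests.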